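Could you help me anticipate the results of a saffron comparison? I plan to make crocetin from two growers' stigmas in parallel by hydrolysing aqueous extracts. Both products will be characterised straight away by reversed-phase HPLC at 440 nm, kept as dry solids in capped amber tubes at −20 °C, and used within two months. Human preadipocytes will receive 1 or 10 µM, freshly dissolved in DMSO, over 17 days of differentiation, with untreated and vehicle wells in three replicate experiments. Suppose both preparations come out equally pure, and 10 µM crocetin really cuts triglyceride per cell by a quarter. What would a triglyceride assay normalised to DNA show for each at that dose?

The outcome depends on whether the cells receive the same dose from both preparations and whether the assay reports their triglyceride faithfully. Crocetin is the same molecule whichever grower supplied it, so equally pure products should start with equal potency.

Degradation between characterisation and use deserves consideration, because crocetin is a polyene that can oxidise and isomerise. Those reactions are encouraged by light, heat and being in solution, whereas these samples will be dry, capped, shielded from light and held at −20 °C for at most two months. If the response were roughly proportional to dose, about a fifth of the compound would have to disappear to shrink a 25% reduction to 20%. A rough expectation under this storage is a loss of a few percent, which would shift the result by around one percentage point. Creating a difference between growers would also require one solid to decay much faster than the other despite parallel handling. Any loss in warm culture medium would apply to both and is already part of the stipulated effect of dosing at 10 µM.

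The pigment's colour could also, in principle, disturb the readout. However, crocetin absorbs mainly at about 400 to 460 nm, while common enzymatic triglyceride assays are read at about 500 to 570 nm. Washing the cells and diluting the lysate should leave too little to affect either that reading or the DNA measurement appreciably. Dividing by DNA then accounts for differences in cell number after 17 days.

Both preparations should therefore give triglyceride per unit DNA of about 75% of the vehicle control at 10 µM, a reduction of roughly a quarter, with no difference between growers beyond experimental scatter.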